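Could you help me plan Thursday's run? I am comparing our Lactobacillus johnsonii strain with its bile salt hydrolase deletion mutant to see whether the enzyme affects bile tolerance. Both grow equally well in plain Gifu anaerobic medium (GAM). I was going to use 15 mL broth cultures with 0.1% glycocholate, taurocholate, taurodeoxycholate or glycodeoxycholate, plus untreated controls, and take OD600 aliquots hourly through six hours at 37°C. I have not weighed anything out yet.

Make the glycodeoxycholate tubes 0.05%, which is 7.5 mg per 15 mL. Your planned 0.1% can make GAM congeal as incubation proceeds, leaving you without usable aliquots partway through. Half strength should last the run.

Give the other tubes their full 15 mg. That includes taurodeoxycholate, which can be followed at 0.1% although it is also a deoxycholate conjugate.

This behavior is not well characterized, so spend six hours on Wednesday checking that every mixture tips and pipettes freely each hour, with each strain and uninoculated. Go lower wherever one stiffens, and never keep readings from a thickened tube.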